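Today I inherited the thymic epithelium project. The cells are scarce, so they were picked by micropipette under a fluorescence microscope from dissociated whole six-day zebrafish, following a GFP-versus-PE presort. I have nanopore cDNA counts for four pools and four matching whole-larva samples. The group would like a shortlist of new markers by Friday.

My instinct is to strip out stress genes and send the biggest ratios. But picking glowing cells only establishes that they glow. Pancreatic cells with autofluorescence or a little reporter activity could have passed both selections in all four pools.

Would a handful matter? If they provide 4% of pool RNA against 0.2% in the larva, their exclusive transcripts can approach twentyfold enrichment. Enzyme messages are abundant enough to get there. A modest thymic transcript with few reads gets dragged towards one by my pseudocount, so the enzymes could lead everything.

I will therefore assign the top genes to organs first, watching for trypsin, elastase and chymotrypsinogen. If they form a block, I will flag it and whatever varies with it, though four pools make those correlations rough.

Next I will find foxn1 and other restricted thymic markers and gather candidates down to their positions, however deep. Friday's list will be provisional until we have in situ staining in intact larvae. I gain no evidence of origin from qPCR on these same pools.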